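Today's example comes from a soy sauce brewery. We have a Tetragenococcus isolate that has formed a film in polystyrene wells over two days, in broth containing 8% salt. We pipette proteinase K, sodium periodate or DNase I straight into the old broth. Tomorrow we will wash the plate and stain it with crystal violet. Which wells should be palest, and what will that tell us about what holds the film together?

The colour arises in two stages: material survives washing, and that material binds dye. Absorbance is roughly retained biomass times dye bound per unit biomass. So resist predicting three decreases. Protease and periodate can both darken the wells, possibly by opening up a layer that stays attached.

The palest wells may be those given DNase. Extracellular DNA can be the scaffold of a two-day-old lactic acid bacterial biofilm, and salty spent broth need not stop the enzyme. The evidence is narrow, however, and many biofilms do disperse with protease, so test your own strain.

Stain some wells as treatment starts, since the film may still be growing. Give each reagent a cell-free blank and a control containing its complete buffer, including any detergent. Photograph the stain before dissolving it. Then divide blank-corrected treated absorbance by blank-corrected control absorbance.

A ratio below one suggests the target helps retain or build biomass. Near one, confirm that the reagent works in that broth. Above one, count attached cells, because darker wells without extra cells point to altered dye binding.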